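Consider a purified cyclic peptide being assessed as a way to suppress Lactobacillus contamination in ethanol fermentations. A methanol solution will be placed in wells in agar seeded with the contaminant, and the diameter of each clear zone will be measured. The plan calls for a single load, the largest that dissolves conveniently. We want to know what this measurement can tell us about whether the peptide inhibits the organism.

The single maximum load is the weak point, as the origin of a zone shows. Compound spreads from the well, and the lawn stays clear wherever exposure is sufficient. If more loading always gave at least as much inhibition, a blank at the top would imply blanks at every lower dose.

That premise has an exception. One cyclic depsipeptide inhibits Lysinibacillus sphaericus yet gives no zone at tenfold its best dose. The mechanism is unknown, and whether our peptide and Lactobacillus behave similarly must be tested.

A blank can therefore mean too little, too much or no activity. Separating these requires widely spaced doses: 0.05, 0.5, 5, 50 and 100 µg from one stock, each in 50 µL of methanol per 7 mm well, with triplicates and a solvent control. Record concentration too.

It follows that a decline has two boundaries to locate with intermediate doses, and that no rising curve can describe it. Confirm high-dose blanks beside an active dilution on one plate, then report the lowest active, best and highest active doses. Analyze rising or level zones normally, and declare no activity in this assay only when the whole series is blank.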